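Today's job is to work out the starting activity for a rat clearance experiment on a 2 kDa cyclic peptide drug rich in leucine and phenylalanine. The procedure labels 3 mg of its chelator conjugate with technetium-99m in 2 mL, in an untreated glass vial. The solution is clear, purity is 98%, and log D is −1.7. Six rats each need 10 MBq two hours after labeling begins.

The usual calculation divides the required activity by purity and decay, and its weakness is assuming that the product all leaves the vial. That can fail badly with around 5 μg of a peptide carrying hydrophobic residues, when glass may keep over 80% despite a negative log D.

This vial holds 3 mg, six hundred times as much. Losing several micrograms to the wall would cost well under one percent, because unlabeled peptide vastly exceeds what the surface can hold. The ordinary calculation is sound here, and I need neither silanized glass nor additional carrier.

Six doses total 60 MBq. Two hours leaves 0.79 of the technetium, so the minimum is 60/(0.98 × 0.79), or about 78 MBq. I will request 90 MBq to cover the quality control sample and liquid left in needles. That provides about 70 MBq at dosing time. Each rat will receive roughly a seventh of the batch, or 0.43 mg, and I will record syringe readings before and after injection as always.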